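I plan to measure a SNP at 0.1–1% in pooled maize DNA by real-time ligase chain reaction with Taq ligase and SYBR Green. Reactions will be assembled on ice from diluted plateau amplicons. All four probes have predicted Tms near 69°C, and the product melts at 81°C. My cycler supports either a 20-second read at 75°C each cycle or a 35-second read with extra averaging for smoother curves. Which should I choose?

Best answer: Many people would worry about probes joining while the plate is being set up, but assembling on ice already limits that.

What separates your options is how long an active enzyme waits with its substrates while you take a reading. A melting temperature is only the midpoint of a transition, so some pairing persists above it. An enzyme that captures those rare pairs makes more of them permanent the longer it waits, and amplification magnifies the result.

Your smoother option gives the ligase fifteen more seconds in every cycle, probably to join probes that touch down on wild-type DNA or on each other. Averaging cannot remove that signal, because it comes from real ligated DNA. You would get handsome curves with earlier wild-type thresholds, and could lose the pools near 0.1%. Efficiency might look just as good.

Take the 20-second read, provided that it records reliably. The hold appears to act as another ligation step even 5–10°C above the probe Tms, and adding just ten seconds can make detection and quantification limits around three times worse. That figure has a narrow basis, so yours may differ. Four long probes also hurt detection, so shorten one on each strand to a Tm of 65–67°C.

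Then establish your limits with frequency standards and about 25 wild-type samples. Fit Ct = a + b × log10(frequency), and calculate 10^((m − k × s − a)/b), where m and s are the wild-type mean and standard deviation. Use k = 3 for detection and 10 for quantification, and repeat this whenever the timing changes.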